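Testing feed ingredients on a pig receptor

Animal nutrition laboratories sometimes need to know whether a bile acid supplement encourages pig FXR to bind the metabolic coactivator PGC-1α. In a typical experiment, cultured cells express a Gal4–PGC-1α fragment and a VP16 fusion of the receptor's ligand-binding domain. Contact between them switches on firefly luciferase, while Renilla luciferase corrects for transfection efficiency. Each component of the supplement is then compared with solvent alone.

Plan for one more plasmid, encoding unfused RXRα. Although Gal4 provides the attachment to DNA, FXR may need its dimer partner to engage a coactivator detectably. In HeLa cells lacking extra RXR, even obeticholic acid can leave the PGC-1α signal at background. Choosing a powerful ligand is therefore no safeguard against a false negative.

For a 96-well format, use 50 ng UAS reporter, 5 ng of each fusion and roughly 5 ng RXRα per well, plus 1 ng Renilla plasmid if needed. Prepare parallel mixes with less, more and no RXR, making up the difference with empty vector. After 24 hours, expose each to solvent, a strong agonist and a weak agonist. Measure a day later, expressing firefly/Renilla relative to the solvent wells of that mix.

Test the ingredients at the lowest RXR amount that gives clear, repeatable induction. Include wells with RXR and empty VP16 vector to verify that FXR is required. The evidence is narrow and does not establish what pig constructs need, so the preliminary comparison should govern the choice.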